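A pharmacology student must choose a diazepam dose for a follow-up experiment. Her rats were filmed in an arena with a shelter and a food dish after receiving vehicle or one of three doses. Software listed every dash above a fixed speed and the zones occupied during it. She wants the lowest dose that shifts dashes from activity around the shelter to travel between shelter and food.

**Why could the listed zones suggest the wrong dose?**

Each dash omits the slower start and finish of its movement, so a full crossing can be labeled shelter-only. If diazepam slows the rats, less of each crossing exceeds the threshold, and identical routes can receive different labels at different doses.

**What should she do before choosing?**

She should add 1 s of track to each end of every dash and reclassify it as shelter, food, both or neither. She then fits a multinomial model with dose as a predictor and an intercept for each rat, once per labeling, and reports both sets of predicted probabilities. The extended labels address travel and should guide her choice. Speed and duration still come from the original dashes.

**How can she tell whether the added time is appropriate?**

No margin is established for every arena. She should see when speed returns to baseline and repeat with 0.5 and 2 s. Because longer tracks touch more zones anyway, she should also score equally long dash-free tracks matched for rat, session period and starting zone.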